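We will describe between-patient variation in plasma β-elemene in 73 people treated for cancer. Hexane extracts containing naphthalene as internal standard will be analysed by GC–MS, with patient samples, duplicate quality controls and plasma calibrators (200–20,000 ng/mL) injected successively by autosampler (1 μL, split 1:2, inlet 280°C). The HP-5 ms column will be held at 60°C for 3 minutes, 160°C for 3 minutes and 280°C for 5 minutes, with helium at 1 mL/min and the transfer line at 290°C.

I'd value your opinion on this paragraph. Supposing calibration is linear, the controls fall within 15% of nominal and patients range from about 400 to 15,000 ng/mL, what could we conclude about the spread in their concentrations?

Let's put the extremes side by side: 15,000 over 400 is nearly 40-fold, and both lie inside the calibration range. Could the instrument be distorting either end?

At the bottom, we might worry about drug lingering from the previous injection. In the worst pairing, a 400 ng/mL sample follows one at 15,000. Adding 15%, or 60 ng/mL, would take 0.4% carryover. β-Elemene is a fairly volatile, nonpolar hydrocarbon that dissolves readily in hexane, vaporises in a 280°C inlet and elutes well before the five-minute hold at 280°C ends. With ordinary syringe washes, we would roughly expect 0.1% or less, adding at most about 15 ng/mL. A blank after the top calibrator would document this. Carryover would also raise the low readings, slightly narrowing the spread.

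At the top, could anything overload? If the extract is about as concentrated as the plasma, 1 μL contains 15 ng, and roughly 5 ng reaches the column after splitting. That is comfortably within its capacity, and linearity to 20,000 ng/mL argues against detector saturation. Errors of around 15% at both ends would only move our ratio to between roughly 28 and 51.

We can conclude that plasma concentrations really do vary widely among these 73 patients, spanning roughly 40-fold, far beyond analytical error. The method is sound as described. We should give the median and interquartile range alongside the extremes, and state doses and sampling times, since the spread includes their effects as well as differences in drug disposition.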